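**Timing pain tests after microglial ablation**

In mice with a tamoxifen-induced diphtheria toxin receptor in CX3CR1-positive cells, toxin can deplete dorsal root ganglion (DRG) macrophages along with microglia, even three weeks after tamoxifen. Testing pain within two days of the last toxin dose therefore risks confounding the two losses. This could exaggerate the microglial contribution, although DRG macrophages can help resolve pain as well as promote it.

Waiting after tamoxifen protects only populations that are replaced in the meantime, such as blood monocytes. Long-lived recombined cells stay vulnerable.

In young adult, uninjured CX3CR1-CreER/+:R26-iDTR/+ mice, DRG macrophage numbers are low on day 2 after the last toxin dose but near normal on day 3, while spinal microglia remain largely absent through day 4. Ablation looks selective on day 3 because DRG counts recover sooner. Normal counts do not establish normal function, since the returning cells could be inflammatory monocytes.

A workable schedule is four intraperitoneal tamoxifen doses (150 mg/kg, 48 hours apart), a wait of at least three weeks, then toxin at 50 µg/kg. Try two toxin doses 48 hours apart first. Induce and measure acute pain three days after the last, alongside toxin-only controls. This timing rests on cell counts, and whether it changes behavioural results isn't established. It suits brief assays like the formalin test but does not separate spinal from brain microglial loss.

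A different regimen or prior injury might shift the window. Assume DRG macrophages are affected and plan for day 3, but run a pilot if your conclusion depends on microglial specificity.

Stain dorsal horn and lumbar DRG for Iba1, and paw skin for F4/80, on day 2 and your intended test day, against toxin-only controls. If only microglia are depleted throughout, keep your schedule. If DRG or skin counts dip, test after they recover while microglia remain low, sampling later days if needed.

Stain the same tissues from the tested animals too. A reduced second formalin phase with a spared first does not show microglial specificity, because macrophage depletion with clodronate can produce that pattern, although the affected phase differs between labs. Intraperitoneal clodronate can also spare DRG macrophages, so do not assume it controls for their loss.

Testing at peak depletion is right for confirming microglial loss histologically. It also suits claims about CX3CR1-positive cells as a group, with toxin given three and five days after the last tamoxifen dose. The three-week wait alone suffices to preserve circulating monocytes. To attribute pain behaviour to microglia, test when DRG and skin counts are normal and microglia are still depleted. If no such window covers your assay, attribute the effect to the combined loss or add a more selective method.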